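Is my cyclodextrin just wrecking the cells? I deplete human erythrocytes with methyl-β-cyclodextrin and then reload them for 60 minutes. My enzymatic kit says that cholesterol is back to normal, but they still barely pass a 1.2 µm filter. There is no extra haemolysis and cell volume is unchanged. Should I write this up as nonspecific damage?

**Best answer:** Not yet. Reloading can replace all the cholesterol without rebuilding the cholesterol-rich domains at the rim, and your kit cannot detect that. Label fresh, live untreated, depleted and reloaded cells with the cholesterol probe mCherry-D4, then take confocal images at matched temperature and spreading time. Count rim and central domains separately. Repletion is complete only if content, counts and rim fraction (rim/all domains) regain untreated values. If the rims stay empty, poor filtration neither proves damage nor excludes cholesterol, although a causal role for these domains is still unproven.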